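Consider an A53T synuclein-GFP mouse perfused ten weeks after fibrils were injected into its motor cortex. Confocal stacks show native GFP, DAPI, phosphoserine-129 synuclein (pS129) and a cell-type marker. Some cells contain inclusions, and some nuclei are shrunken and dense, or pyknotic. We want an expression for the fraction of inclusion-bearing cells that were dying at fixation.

Start by letting GFP morphology alone define the N host cells: those with intense, compact or flame-shaped deposits exceeding thresholds from unseeded transgenics. Only then read pS129.

Suppose a fraction q lacks pS129, with pyknosis probability a, while the remainder has probability b. The expected dying cells number Nqa + N(1 − q)b, giving

D = qa + (1 − q)b.

Demanding double labeling returns b, an error of q(a − b). Although q is small, negative inclusions often accompany pyknosis. Hypothetically, q = 0.04, a = 0.75 and b = 0.03 give D ≈ 0.06, so the reported rate would be halved. Evidence for the association is qualitative, so estimate all three terms per mouse, checking negatives with anti-GFP, ubiquitin and TUNEL.

Next consider what fills N. At steady state, each cell type contributes its inclusion formation rate multiplied by its mean survival. Neurons persist for roughly a week and astrocytes for months, so astrocytes can eventually dominate N and dilute D. Calculate D separately by NeuN, GFAP and Iba1 labeling, retaining an unlabeled class.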